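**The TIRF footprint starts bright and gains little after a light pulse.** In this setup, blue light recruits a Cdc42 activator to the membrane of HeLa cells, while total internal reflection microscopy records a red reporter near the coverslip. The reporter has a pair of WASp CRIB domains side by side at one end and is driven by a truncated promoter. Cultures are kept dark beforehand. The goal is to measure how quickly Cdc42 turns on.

**Likely cause.** The reporter may already be on the membrane. Placing WASp CRIB domains directly together causes resting membrane localization even with a weak promoter, so reducing expression further is unlikely to cure it. Do not take the bright footprint as proof of basal Cdc42 activity or a leaky light switch.

**Check.** TIRF alone cannot easily separate membrane signal from nearby cytosol. Take confocal sections of cells lacking the activator, and look for a rim absent from cells expressing free fluorescent protein. This check matters because the behavior has been described only qualitatively, for one construct.

**Remedy.** Rebuild the reporter with one CRIB on dimericTomato, or with one on each side of the red protein. These formats partly prevent the resting signal and respond more strongly than a lone CRIB. Repeat the confocal check and exclude designs with a heavy rim. Then stimulate dim cells and calculate cytosolic depletion as 100 × (1 − after/before), subtracting background first. Expect the dimer to respond most. Return to TIRF with a membrane marker to control for cell spreading.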